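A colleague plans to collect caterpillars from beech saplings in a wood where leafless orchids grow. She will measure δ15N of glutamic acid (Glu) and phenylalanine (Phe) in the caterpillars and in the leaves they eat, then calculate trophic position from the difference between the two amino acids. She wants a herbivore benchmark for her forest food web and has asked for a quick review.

The plan is sound. Subtracting Phe from Glu misleads in plants that live on fungi, where both run roughly 10‰ above neighbouring autotrophs and the enrichment cancels. Those plants need each amino acid compared separately with local references. Her subjects, however, are animals eating beech leaves. Their Glu rises with feeding while Phe changes little, so the difference carries the signal she wants. She should go ahead with trophic position = 1 + (δ15N Glu − δ15N Phe + β)/7.6, taking β as Phe minus Glu in the leaves.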